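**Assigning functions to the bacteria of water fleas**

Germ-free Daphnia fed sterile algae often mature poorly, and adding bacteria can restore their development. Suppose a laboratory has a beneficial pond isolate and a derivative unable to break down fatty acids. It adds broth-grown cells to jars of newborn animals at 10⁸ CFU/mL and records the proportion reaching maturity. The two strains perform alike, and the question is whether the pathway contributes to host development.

Repeat the comparison at about 10³ CFU/mL, alongside the original dose. A few founding cells must multiply on what the jar provides, so their metabolism matters. A dense inoculum probably arrives with enough ready-made nutrients to cover for a missing pathway, however precisely maturation is measured.

Wash the cells, verify doses by plating, equalise the algae and include uninoculated jars. If the parent is unreliable at the low dose, raise it to the lowest level that works. Score individually housed animals daily in independent replicates, and count viable bacteria in both water and animals. Compare strains within each dose using `mature ~ strain * dose + (1 | replicate)`, a binomial mixed model, with correction for multiple comparisons.

A low-dose deficit with normal counts suggests a metabolic contribution, which complementation should confirm. Reduced counts may instead mean poor growth or colonisation. Dispensability on this diet requires a low-dose confidence interval that excludes a meaningful loss.

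Evidence for such masking is limited to one pathway in mosquito larvae, so the paired doses also test whether it occurs in Daphnia.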